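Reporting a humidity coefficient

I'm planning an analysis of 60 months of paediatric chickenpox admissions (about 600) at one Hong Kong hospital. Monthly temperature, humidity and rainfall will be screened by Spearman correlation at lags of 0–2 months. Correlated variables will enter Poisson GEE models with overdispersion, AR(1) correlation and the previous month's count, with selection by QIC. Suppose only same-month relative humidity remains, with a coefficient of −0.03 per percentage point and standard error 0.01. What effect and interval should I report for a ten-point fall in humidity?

With a log link, a ten-point fall multiplies expected admissions by exp(0.30), or 1.35. The standard error scales to 0.10, giving 95% limits of exp(0.104) and exp(0.496).

That standard error deserves a check, because sandwich estimates are unreliable when one time series supplies very few clusters. However, 600 admissions and a monthly humidity standard deviation of roughly five points imply a Poisson error near 0.008. A value of 0.01 is therefore plausible with modest overdispersion.

Screening nine weather and lag combinations favours an inflated coefficient and makes the interval somewhat optimistic. Even so, a z value of 3 gives p near 0.003, which survives a ninefold correction, so selection alone is an unlikely explanation.

Dry and humid months also differ in more than humidity. Hong Kong's drier months fall in autumn and early winter, when schools are in session and chickenpox transmission is building. This pattern repeats annually, so five years of data won't average it away, and the previous month's count absorbs only part of it. It could explain a substantial share of the coefficient. That limits a causal reading, though it leaves the fitted association correctly described. Refitting with seasonal terms would show whether unusually dry months carry excess admissions.

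The result to report is a rate ratio of 1.35 (95% CI 1.11–1.64), or 35% more admissions (11–64%) associated with a ten-percentage-point fall in same-month relative humidity, conditional on the previous month's count. The report should state that the interval is nominal after model selection and that the estimate is not adjusted for season.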